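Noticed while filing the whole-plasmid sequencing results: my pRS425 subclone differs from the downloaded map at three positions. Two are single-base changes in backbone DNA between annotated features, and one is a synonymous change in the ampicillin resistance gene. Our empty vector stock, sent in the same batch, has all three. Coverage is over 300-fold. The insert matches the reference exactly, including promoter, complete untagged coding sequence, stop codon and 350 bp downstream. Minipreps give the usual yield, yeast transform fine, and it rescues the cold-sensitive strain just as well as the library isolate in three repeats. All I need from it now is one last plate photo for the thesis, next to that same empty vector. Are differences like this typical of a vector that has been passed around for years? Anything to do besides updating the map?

Yes, this is entirely typical, and there is nothing to fix. Old vectors often differ from their maps at a few positions, sometimes through accumulated changes and often because the map was assembled from published parent sequences and was never exact.

Your empty vector has the same three differences, so they predate your cloning and your control is properly matched. With a correct insert and rescue in three repeats, you have no reason to reclone or resequence.

Update the maps for both the subclone and the vector stock, and file the sequencing results with them so that the next person doesn't wonder about the same bases. Then go ahead and take the plate photo.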